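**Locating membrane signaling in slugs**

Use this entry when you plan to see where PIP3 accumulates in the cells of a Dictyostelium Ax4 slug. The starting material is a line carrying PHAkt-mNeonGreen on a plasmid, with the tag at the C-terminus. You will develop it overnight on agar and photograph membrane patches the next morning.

1. Photograph growing cells and about ten complete slugs at one exposure. This fusion can go dark in most cells by the slug stage, although findings vary among labs.
2. Subtract untransformed-cell background so that autofluorescence is not counted as signal.
3. Assess each slug as a whole, because rare bright cells can still show convincing patches.
4. Keep the line if signal persists and localizes properly, as it needs no redesign.
5. Otherwise, switch to PHAkt-Achilles in the same vector, since Achilles stays bright in slugs, and map the patches with that.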